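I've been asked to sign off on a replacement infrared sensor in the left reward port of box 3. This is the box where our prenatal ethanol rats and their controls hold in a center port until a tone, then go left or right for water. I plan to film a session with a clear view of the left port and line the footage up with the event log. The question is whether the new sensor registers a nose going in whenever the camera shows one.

The thing being tested is a single reward-port sensor, with video as the reference. That settles what I need to count.

These animals and this task do bring another measure to mind. When leaving the center port merely pauses the timer, rats with heavy prenatal ethanol exposure back out and return more often than controls, while their premature entries show no clear rise. If I were comparing the groups, I would score those hold breaks as well. But a movement at the center port cannot change whether the left sensor correctly detects an entry, so counting it would tell me nothing about this repair.

I'll synchronize the clocks, set the timing tolerance and pass criteria beforehand, and mark every left-port entry on the video without looking at the log. Early and cued entries both count. Then I'll match the two lists and tally missed entries, false triggers and double registrations. I'll score left-port entries only, and return the box to service if the sensor meets the criteria.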